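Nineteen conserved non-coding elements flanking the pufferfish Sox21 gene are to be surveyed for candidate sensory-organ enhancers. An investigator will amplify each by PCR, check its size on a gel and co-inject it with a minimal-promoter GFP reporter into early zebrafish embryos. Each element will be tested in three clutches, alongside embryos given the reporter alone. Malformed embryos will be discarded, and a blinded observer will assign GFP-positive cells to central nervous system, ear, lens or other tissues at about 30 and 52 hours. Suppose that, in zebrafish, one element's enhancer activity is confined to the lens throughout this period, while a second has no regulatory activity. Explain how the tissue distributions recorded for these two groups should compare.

We are counting cells that both inherited the injected DNA and transcribed enough GFP to be seen. Early in development, co-injected fragments join into concatemers, which puts the element beside the promoter. That DNA is inherited patchily, so each embryo samples only some of its cells.

Could this patchiness invent a lens enhancer? It determines which cells can light up, but it gives one fragment no particular reason to reach the lens more than another. High copy number or a chance integration can produce stray positive cells. To mislead us, though, these would have to favour the lens repeatedly across three clutches with one element only, which is unlikely. Any tissue preference of the promoter itself would also appear with the reporter alone. Mosaicism could hide real activity too, since some embryos will have no reporter in their lenses, but pooling embryos reveals the pattern.

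We should therefore see a clear excess of GFP-positive lens cells with the first element at both 30 and 52 hours, in a subset of embryos, with central nervous system, ear and other tissues near background. The inactive element should resemble the reporter alone, giving few or no positive cells and no reproducible lens enrichment.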